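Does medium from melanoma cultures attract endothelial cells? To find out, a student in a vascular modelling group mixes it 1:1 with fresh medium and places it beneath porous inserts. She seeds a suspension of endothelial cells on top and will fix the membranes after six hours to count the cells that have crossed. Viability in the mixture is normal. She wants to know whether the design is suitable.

**When is a 1:1 mixture too strong?** It causes trouble when self-assembled vessels must remain perfusable for about a week, because continued sprouting and widening disrupt flow. About one-third is the starting dose there.

**Does that concern apply here?** No. She is counting individual cells after six hours, so there is no vessel network to keep open.

**How should she proceed?** She should use equal parts as planned and compare counts across replicate inserts against a 1:1 cell-free medium control with matching serum and supplements.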